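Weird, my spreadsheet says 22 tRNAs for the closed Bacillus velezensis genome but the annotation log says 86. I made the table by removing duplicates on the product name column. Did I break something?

Only the spreadsheet is wrong, and 86 is the number to use. It's a typical total for B. velezensis. Bacteria carry several tRNA genes for most amino acids, and these share a product name such as tRNA-Leu, so removing duplicates kept just one of each. Your 22 is the number of distinct names, probably the 20 standard amino acids plus two special labels such as tRNA-fMet and tRNA-Ile2.

Reimport the original annotation TSV or GFF, filter the feature type column to tRNA, and count the rows. That should give you 86. If you get about double, you're also counting the parent gene rows, and if you're off by one or two, look for entries flagged as pseudogenes. Should you need to remove duplicates, filter by feature type first and then use the locus tag, which identifies each gene uniquely.

Rebuild the whole table if it included other features, because the same step will have collapsed the rRNA copies and reduced all the hypothetical proteins to a single row. Any totals you took from it will need redoing too.

For a tidy summary, make a pivot table with product name as the rows and a count of locus tags as the values. You'll get the same 22 names, each with its copy number.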